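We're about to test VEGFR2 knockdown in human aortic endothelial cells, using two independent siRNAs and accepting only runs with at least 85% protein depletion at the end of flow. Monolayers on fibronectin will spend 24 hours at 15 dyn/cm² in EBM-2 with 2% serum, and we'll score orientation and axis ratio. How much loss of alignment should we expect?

Incomplete silencing is the usual fear, but your end-of-run threshold guards against that. I would look harder at the fact that every group sits in the same fluid. How much a cell relies on a signaling protein can vary with what bathes it, so an experiment in one formulation may report no role for a protein that matters in another.

Your formulation is based on EBM-2, and the risk is an understated effect. You could see normal alignment and decide that arterial cells manage without VEGFR2, crediting the vessel of origin for something due to the medium.

My grounds come from HUVECs. They need VEGFR2 to align and elongate in M199, supplemented or not, yet do both after knockdown in EBM-2 with 2% serum. Shear still phosphorylates the receptor in EBM-2, so a phospho-blot gives no warning. The mechanism is unknown and the effect isn't established in aortic cells, so I can offer a suspicion but no number.

Settle it with a pilot crossing control and VEGFR2 siRNA with EBM-2 and M199. Hold serum at 2%, keep donor and shear matched, and change media four hours before flow. Add Tie-2 knockdown, which works in both media in HUVECs, watching for detachment in low-serum M199. Test the interaction between medium and knockdown, and take your expected effect size from that pilot.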